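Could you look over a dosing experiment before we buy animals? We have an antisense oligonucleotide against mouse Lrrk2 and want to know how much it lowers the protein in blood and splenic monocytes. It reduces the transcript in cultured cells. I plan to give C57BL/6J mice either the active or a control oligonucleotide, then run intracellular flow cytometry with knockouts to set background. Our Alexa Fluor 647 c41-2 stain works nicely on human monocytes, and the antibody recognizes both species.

I would change the strain before you dose anything. To measure a decrease, you need a starting signal well above background, and C57BL/6J monocytes may not provide one. Mouse macrophages grown in culture have only around a fifth of the LRRK2 found in their human counterparts. Your control animals could therefore look like knockouts already, leaving you unable to tell an effective dose from an inactive one. A different clone may do no better with so little target.

1. Buy BAC transgenics expressing unmutated mouse Lrrk2 under the gene's own promoter, JAX 012466, for both treatment arms. Their macrophages have roughly human amounts, and their myeloid cells can be resolved by flow. Confirm that the transgene contains your target site. Keep the knockouts and add a few nontransgenic littermates.

2. Run a pilot on untreated spleens. Label surface markers, fix and permeabilize, then test a dilution series of c41-2. Use whichever concentration most clearly divides transgenic from knockout cells in the live CD45-positive, CD11b-positive gate. Confirm it in blood.

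3. Let the pilot decide the cohort, since the supporting evidence is sparse and does not cover knockdown. If only transgenics rise above knockouts, use them. If littermates also rise far enough to measure a decrease, wild types remain an option. If neither does, repair the staining first. Any amplified stain must pass the same knockout comparison.

4. Dose the animals and process knockouts at every collection. Exclude Ly6G-positive neutrophils and analyze Ly6C-positive and Ly6C-negative monocytes separately.

5. For each subset and tissue, take the sample's median fluorescence minus the knockout median as its specific signal. Percent reduction is 100 × (1 − active-treatment specific signal / control-treatment specific signal).

Describe the outcome as knockdown in an overexpressing mouse, whose cell behavior and dose response may differ from normal. A signal that falls to background does not prove that all the protein is gone. If your decision depends on native protein, immunoblot sorted cells from treated wild types.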